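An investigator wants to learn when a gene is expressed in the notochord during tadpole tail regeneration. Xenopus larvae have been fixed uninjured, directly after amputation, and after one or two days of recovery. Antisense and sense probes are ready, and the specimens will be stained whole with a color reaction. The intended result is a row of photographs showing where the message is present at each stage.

Only one of these groups has an open notochord. Reagents penetrate this tissue poorly unless it is severed, and epithelium grows over the severed end within a day.

As a rough model before saturation, color is proportional to transcript × access × development time. Hold transcript constant, and access alone runs low, high, then low across the series. The photographs would suggest induction followed by repression. Treating all tubes alike fixes the time term but leaves access unequal, and stopping when fresh cuts look good can leave everything else invisible.

The conditions must therefore be set by the healed specimens, with more permeabilization and more time. This leads to the following procedure.

1. Pilot proteinase K on healed tails, beginning at 10 µg/mL and room temperature. Select a concentration and temperature that expose notochord signal while sparing the blastema and wound epithelium.
2. Digest the one-day and two-day samples for 15 minutes.
3. Hybridize and detect as usual, allowing 10 minutes for each wash in PBS containing 0.2% Tween.
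4. Incubate in BM Purple with levamisole for approximately 24 hours, or less if matched sense specimens darken. An empty notochord early on settles nothing.
5. Include fresh cuts as positive controls under both routine and lengthened conditions, although the latter may saturate.
6. Test entry by cutting uninjured tails after fixation, since sense probes cannot expose a penetration failure. Antisense-specific color there represents RNA that existed before wounding.
7. Verify any rise or fall with a reporter or by hybridizing sections. Slicing a finished whole mount does not help, and quantitative RT-PCR of stumps mixes notochord with its neighbors.

The timings have only qualitative support, from two related, weakly expressed genes, and the contribution of each change is unknown. Abundant messages may develop sooner. Because access may still differ, do not convert darkness across stages into RNA abundance.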